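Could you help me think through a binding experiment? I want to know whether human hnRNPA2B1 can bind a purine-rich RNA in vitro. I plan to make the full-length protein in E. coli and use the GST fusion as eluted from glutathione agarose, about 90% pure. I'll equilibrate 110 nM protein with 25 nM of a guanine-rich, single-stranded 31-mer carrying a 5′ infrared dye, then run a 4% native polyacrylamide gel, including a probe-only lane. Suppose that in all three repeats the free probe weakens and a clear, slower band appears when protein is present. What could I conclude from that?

The protein preparation carries three things from E. coli into the reaction: the fusion, minor contaminants and possibly bound bacterial RNA. Bacterial RNA or aggregation would remove active protein, weakening a shift rather than creating one. The tag could in principle bind the probe, but GST is a slightly acidic protein with no appreciable RNA affinity at 110 nM, whereas hnRNPA2B1 has two RNA recognition motifs and an RGG-containing region suited to purine-rich sequences. A contaminant is also an unlikely explanation. Impurities total roughly 10 to 20 nM, assuming ordinary protein sizes, so much of that material would have to be one tight binder to visibly deplete 25 nM probe.

The RNA can remain free, fold, degrade, stick to the tube or bind protein. Degradation would send the dye further down the gel, and adsorption would simply remove signal, so neither produces a clear slower band. A guanine-rich sequence could form slowly migrating intermolecular quadruplexes, but this is disfavoured at 25 nM, and preformed ones would appear in the probe-only lane. During electrophoresis, some complex may dissociate or stay in the well, making the band an underestimate of binding. The covalently attached dye then reports where the RNA ended up.

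The supported conclusion is that recombinant hnRNPA2B1, as a GST fusion, binds this RNA in vitro. A GST-only lane would be a simple confirmation and should show no shift. The result does not establish a dissociation constant, a preference for purines or which RNA conformation is bound, which would require titration and competition experiments.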